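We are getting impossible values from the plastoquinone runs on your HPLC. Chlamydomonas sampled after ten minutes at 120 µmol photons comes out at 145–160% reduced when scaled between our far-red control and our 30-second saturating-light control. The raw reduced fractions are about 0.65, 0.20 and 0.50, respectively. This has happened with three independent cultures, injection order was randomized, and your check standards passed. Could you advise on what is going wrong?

Your values are probably real, because in Chlamydomonas a 30-second saturating-light control is not a ceiling for samples lit for minutes. Your arithmetic is right, since (0.65 − 0.20)/(0.50 − 0.20) gives 150%, and the passing standards and randomized order argue against an HPLC fault. I would consider three causes, in this order.

- Ten minutes of light reduces more than the photoactive pool. Short controls bracket only the rapidly responding thylakoid pool, whereas extraction also recovers plastoquinone from plastoglobules and other stores. Plastoquinol probably exchanges with those stores over minutes, so even moderate light can take a sample above 100%. New synthesis could also contribute.
- The control is incompletely reduced or reoxidizes before quenching. Chlamydomonas drains electrons from the pool quickly, so even a brief dark gap matters. Add fresh DBMIB, at around 5 to 10 µM, shortly before the pulse to block oxidation by cytochrome b6f, and quench in cold solvent with the light still on. Keep the cell layer thin to avoid shading.
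- Samples and controls are handled differently. Time on a filter can impair the control, while a dense or pelleted sample can become anoxic and reduced once shaded. Match cell loading, aeration and harvest time.

To separate these, split one culture and run your present control, the DBMIB control and the ten-minute sample in triplicate with identical handling. Include two more ten-minute samples, one followed by far-red and the other by DBMIB plus the pulse. Run a DBMIB blank too, since it is itself a quinone and may give peaks.

I expect the DBMIB control to stay near 0.50, which supports saturation of the fast pool but sets no limit for longer treatments. If DBMIB does lift the control, adopt that as your reference. If both endpoints rise after ten minutes of light, the background has shifted, as exchange would predict. A rise in total plastoquinone per cell would point to synthesis. If matched handling alone removes the excess, it was the harvest.

Report the raw reduced fractions as your main result, with both controls, and compare treatments at equal durations. Treat the scaled value as an index rather than a literal percentage of the thylakoid pool, and do not cap or discard values above 100%.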